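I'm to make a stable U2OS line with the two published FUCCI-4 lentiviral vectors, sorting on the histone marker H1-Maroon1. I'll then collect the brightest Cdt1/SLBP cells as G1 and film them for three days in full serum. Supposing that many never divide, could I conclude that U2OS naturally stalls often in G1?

Every cell I'd watch would contain a tag on the material it must copy and divide. Reporters can change what they report, without obvious sickness. Certain fluorescent markers nearly erase premature skin ridges in a worm timing mutant, possibly by soaking up a needed factor.

My suspect is H1-Maroon1, since stable expression can impair U2OS proliferation, perhaps through excess linker histone. Separately, that bright gate picks out cells that are often already quiescent or senescent. Both could exaggerate stalling, so the conclusion wouldn't follow.

I'll delete H1-Maroon1 before packaging and select with added resistance cassettes, since Cdt1, SLBP and Geminin suffice for G1, S and G2. After checking growth against the parent, I'll sort G1 as low Geminin, moderate SLBP and modest Cdt1.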